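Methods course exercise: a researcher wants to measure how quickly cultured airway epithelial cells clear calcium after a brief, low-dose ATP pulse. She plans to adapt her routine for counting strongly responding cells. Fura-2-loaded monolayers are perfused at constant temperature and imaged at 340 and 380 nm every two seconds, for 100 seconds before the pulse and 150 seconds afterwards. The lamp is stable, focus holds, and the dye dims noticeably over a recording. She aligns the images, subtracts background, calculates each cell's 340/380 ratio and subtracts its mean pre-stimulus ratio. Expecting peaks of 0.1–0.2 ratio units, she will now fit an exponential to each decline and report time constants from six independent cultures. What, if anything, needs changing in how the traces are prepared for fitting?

I need the shape of a small decline, whereas the old routine only needed to recognise a large rise. Errors that were harmless for counting could matter here. Sampling every two seconds should resolve a decay lasting tens of seconds, and the ratio should be nearly linear in calcium over such a small excursion. Temperature, lamp, focus and cell movement are accounted for.

That leaves the dimming. My first thought is that the ratio cancels it, but that requires both channels to lose the same fraction of their signal. Bleaching Fura-2 can produce fluorescent species that respond differently to calcium, and any cellular autofluorescence left after background subtraction becomes a larger share as the dye fades. The ratio can therefore drift at constant calcium. The tail is recorded with more faded dye than the baseline, and subtracting the pre-stimulus mean removes an offset while leaving any slope intact.

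Could that be large enough to matter? The middle of the baseline and the end of the recording are 200 seconds apart. An illustrative drift of just 0.0001 ratio units per second would displace the final points by 0.02, or 10–20% of the expected peak. That would hardly affect a count of strong responders, but it could dominate the tail of an exponential. Upward drift would resemble slow clearance, and downward drift would resemble fast clearance. A free plateau in the fit cannot absorb a continuing slope, and six cultures imaged the same way could all share the bias.

I don't know the actual drift, but she already has 50 pre-stimulus points per cell from which to estimate it. Extending that trend for another 150 seconds assumes it keeps the same form, which bleaching need not do. I can't safely estimate it from the tail instead, because that could subtract real slow clearance.

I would therefore replace mean subtraction with drift correction: fit each cell's pre-stimulus ratio against time, extrapolate that baseline through the response, and subtract it before fitting the decline. As the one check, I would run full-length vehicle-pulse recordings under identical illumination, using a straight baseline if it leaves those traces flat and the curved form they show if it does not.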